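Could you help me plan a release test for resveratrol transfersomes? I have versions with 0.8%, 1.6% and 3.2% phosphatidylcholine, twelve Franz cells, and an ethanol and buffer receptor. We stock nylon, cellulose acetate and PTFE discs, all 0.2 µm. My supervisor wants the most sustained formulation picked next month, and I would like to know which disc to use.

Most people would run free resveratrol and one formulation, then choose the disc that separates them most. That rewards any disc that holds vesicles back. Discs that agree on free drug can still disagree severalfold on a lipid-rich formulation.

Instead, run all three versions on all three materials, beginning with the 3.2%. Include a solution matched for solvent and concentration, and use about six replicates. Presoak the discs in receptor medium, checking that the PTFE wets.

Sample over eight hours and calculate Q = (CV + vS)/A, from current concentration C, receptor volume V, sample volume v, summed earlier concentrations S and area A. Fit the linear stretch against √t for rate (slope) and lag (horizontal intercept squared). Measure retained resveratrol by sonicating each chopped disc in ethanol for 15 minutes.

For every donor, calculate rate ratios between materials, with confidence intervals. Ratios that shift with composition, or reversed rankings, reveal interference. Discard materials combining slow release, long lag and high retention, and favor low retention and short lags throughout. Finally, assay the receptor for lipid, because vesicle passage or breakup could inflate rates.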